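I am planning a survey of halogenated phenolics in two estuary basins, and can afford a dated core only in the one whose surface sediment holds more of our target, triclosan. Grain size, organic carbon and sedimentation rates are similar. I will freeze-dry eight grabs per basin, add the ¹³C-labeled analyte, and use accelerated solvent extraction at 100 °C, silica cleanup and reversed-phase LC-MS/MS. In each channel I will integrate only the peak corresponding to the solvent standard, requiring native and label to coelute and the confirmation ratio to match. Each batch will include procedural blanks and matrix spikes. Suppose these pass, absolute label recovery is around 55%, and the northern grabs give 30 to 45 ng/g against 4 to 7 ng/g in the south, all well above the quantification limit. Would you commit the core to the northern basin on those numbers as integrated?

The lowest northern grab is more than four times the highest southern one, and the middles of the ranges differ about sevenfold. With eight grabs each and no overlap, patchiness is an unlikely explanation. To send you to the wrong basin, an error would have to be severalfold and act differently on the two sets.

The 55% recovery doesn't do that. Your label goes in before extraction, so subsequent losses affect it and native triclosan alike, and because they coelute, they share any ion suppression too. A fresh spike can extract more easily than an aged residue, and it cannot correct for losses during freeze-drying. But erasing this gap would require the south to yield only about a seventh as much of its native triclosan as the north does. That is implausible for sediments of similar grain size and organic carbon, processed identically.

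Could integrating just one peak miss something important? Triclosan is stable enough for extraction at 100 °C, and its neutral and ionised forms interconvert far too quickly to run as separate peaks. Methyl triclosan and other transformation products are different compounds, outside your stated target. An interference inflating the northern peak would need to supply most of its signal while matching both the retention time and the confirmation ratio. Contamination from soaps is a real possibility with this analyte, but your blanks pass, and the matrix spikes support the quantification.

The similar sediments also mean that the north isn't richer merely because it has more organic matter to bind triclosan, or less incoming sediment to dilute it. Surface grabs cannot promise an undisturbed record at depth, but that uncertainty applies to either basin, and your criterion is the surface concentration.

I am much surer of the ranking than of the exact concentrations, and the ranking is all this choice needs. Yes, I would commit the core to the northern basin on the numbers as integrated.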